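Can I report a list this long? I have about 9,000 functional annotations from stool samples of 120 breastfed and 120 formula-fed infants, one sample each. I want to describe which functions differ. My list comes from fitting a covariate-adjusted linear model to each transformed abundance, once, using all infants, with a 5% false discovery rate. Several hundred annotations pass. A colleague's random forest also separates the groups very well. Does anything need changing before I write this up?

Functional profiles come from reads of whole microbial genomes, so when feeding favors certain organisms, hundreds of their genes shift together. A long list is therefore plausible.

That redundancy causes trouble when you repeatedly prune forest rankings and keep only features that survive every split. Easy classification can conceal the loss of informative features, and the importance score can decide whether any survive. In that workflow, I would inspect early rounds and prefer Gini averaged over about 20 forests to SHAP. Labs disagree on this, so you would check how often each selects a feature using identical partitions.

Your annotations were each tested once on the full dataset. No importance ranking determined membership, and your colleague's forest removed nothing.

Carry on with the standard report. Check residuals, sparse annotations and batch effects, and make sure the correction covered every test. Give effect sizes, confidence intervals and adjusted p-values, grouping related functions for readability. Describe them as associations in relative abundance, and seek replication in another infant cohort.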